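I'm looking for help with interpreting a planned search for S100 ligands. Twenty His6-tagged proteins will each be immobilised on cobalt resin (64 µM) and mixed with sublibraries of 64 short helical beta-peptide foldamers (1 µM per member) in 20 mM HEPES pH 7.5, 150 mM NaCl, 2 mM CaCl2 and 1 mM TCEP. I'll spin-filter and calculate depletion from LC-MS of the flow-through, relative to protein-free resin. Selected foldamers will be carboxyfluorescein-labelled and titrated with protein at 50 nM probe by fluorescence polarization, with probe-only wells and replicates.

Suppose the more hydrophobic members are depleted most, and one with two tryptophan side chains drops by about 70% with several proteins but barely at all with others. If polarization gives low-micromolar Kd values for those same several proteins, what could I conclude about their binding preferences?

I first wonder whether a greasy, two-tryptophan foldamer simply sticks to resin or filter. The protein-free control subtracts that, and the proteins showing little depletion argue against the shared His6 tag or cobalt surface being responsible. Solution binding makes those explanations less likely still.

Fluorescein could add affinity for a hydrophobic S100 pocket and shift the Kd severalfold. However, it cannot explain depletion of the unlabelled foldamer by the same proteins.

I also consider competition, since total foldamer and protein are both 64 µM. With all sites free, 70% depletion implies a Kd of roughly 27 µM. Occupancy by other members or partly inaccessible protein would lower that estimate, so low-micromolar polarization values are reasonably compatible, though I would not rank close affinities by depletion.

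I would conclude that those several proteins really bind this foldamer and share a preference for hydrophobic, probably aromatic, side chains, with discrimination within the S100 family under these calcium-containing conditions. The calcium-opened cleft is the likeliest site, although that remains an inference. Titrating a few undepleted proteins would quantify selectivity and check for immobilisation-related false negatives, while competition with unlabelled foldamer would give label-independent affinities.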